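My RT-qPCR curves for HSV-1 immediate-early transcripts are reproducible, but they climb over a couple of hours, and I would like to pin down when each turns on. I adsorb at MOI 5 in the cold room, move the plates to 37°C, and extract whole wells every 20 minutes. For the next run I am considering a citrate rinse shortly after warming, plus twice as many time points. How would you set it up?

Each extract averages cells that begin transcribing at quite different times, and they would do so even if their viral genomes reached the nucleus together. Citrate acts earlier, at the cell surface, so it is unlikely to help, although that is an inference. Extra harvests would just sample the same blur more finely.

What sharpens onset most is replacing 37°C with 39°C, which hardly moves the median. Also use about 20 infectious units per cell. The infected fraction, 1 − exp(−MOI), already exceeds 99% for you, but timing still responds to dose.

Adsorb for 60 minutes at 4°C, tilting every 15, and rinse once with chilled PBS. Jump to 39°C at time zero, using a dummy well to verify the temperature, and avoid any cooling afterward. Collect heated mocks at every point, since host reference transcripts may change.

The support is chiefly from a heat-sensitive reporter in Vero cells. To check your system, film a native-gene reporter at ten-minute intervals in a few hundred nuclei per well, and compare onset interquartile ranges between the temperatures.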